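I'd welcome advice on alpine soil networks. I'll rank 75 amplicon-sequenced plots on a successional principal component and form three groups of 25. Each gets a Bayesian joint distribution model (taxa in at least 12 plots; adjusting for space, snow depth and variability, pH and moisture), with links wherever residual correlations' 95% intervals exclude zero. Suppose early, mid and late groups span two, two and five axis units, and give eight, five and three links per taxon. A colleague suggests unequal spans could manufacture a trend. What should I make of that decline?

Span can matter because successional position is not among your covariates. Within a group, taxa that respond to the remaining successional gradient will rise and fall together, or in opposition, and whatever space, snow, pH and moisture fail to absorb will appear as residual correlation. A wider span leaves more of that gradient in the data and so tends to add links.

For this to manufacture your decline, the early group would need the widest span. You have the reverse. The late group covers five units, giving it the most opportunity for gradient-driven links, yet it has the fewest. If span is contributing this way, three links per taxon is an overestimate relative to the other groups, and the underlying decline is somewhat steeper.

The early and mid groups provide a second check. Each covers two units with 25 plots and the same model, yet links fall from eight to five per taxon. That is three of the five links lost overall, with no difference in span at all.

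A wide span could also mean more turnover, leaving fewer late taxa above the 12-plot threshold and so fewer potential partners. Your retained taxon counts will show whether that happened, but it could affect only the size of the step from mid to late. It cannot explain the larger drop that comes first.

Unequal spans are therefore not a good explanation for the trend. You can report that residual associations per common taxon decline along your successional axis, and tell your colleague that the decline is already present between groups of equal width, while the extra gradient in the late group would tend to mask it.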